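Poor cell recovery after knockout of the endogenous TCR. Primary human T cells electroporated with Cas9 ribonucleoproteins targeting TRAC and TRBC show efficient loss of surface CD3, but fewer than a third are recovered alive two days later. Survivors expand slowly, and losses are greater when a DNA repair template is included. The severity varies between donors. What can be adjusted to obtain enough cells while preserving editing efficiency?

The likeliest cause is electroporation injury compounded by DNA toxicity. To separate them, compare untouched cells, pulse only, RNP only and RNP plus template in two donors, scoring live edited cells per input cell.

1. If the pulse alone kills, try gentler programs, using about a million cells per 20 µL, 48 hours after activation and with beads removed. Minimize time in buffer, add warm medium immediately, and wait 15 minutes before transferring. Recover at 1 to 2 million per mL.
2. If template causes most of the loss, titrate clean DNA from 0.25 to 2 µg per reaction. Single-stranded DNA is usually gentler, and polyglutamic acid in the RNP mix can improve yield.
3. If RNP adds toxicity, titrate down toward 20 to 40 pmol each and compare TRAC alone, since multiple cuts cause translocations and chromosome loss. Retaining TRBC does risk mispairing.
4. If survivors stall, remember that CD3-negative cells cannot respond to anti-CD3 restimulation. Support them with IL-7 and IL-15 at 5 ng/mL each, plus IL-2 at around 200 U/mL.

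Should yields stay low, deliver the template by AAV6, or combine knockout with lentiviral transduction if targeted insertion isn't essential. Some donor variation will remain, so start with twice the cells you expect to need.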